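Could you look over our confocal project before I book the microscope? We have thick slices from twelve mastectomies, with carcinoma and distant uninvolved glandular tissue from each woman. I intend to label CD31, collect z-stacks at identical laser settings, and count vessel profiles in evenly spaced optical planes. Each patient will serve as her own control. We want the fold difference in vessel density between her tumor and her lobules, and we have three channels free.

Give one free channel to CD36. Pairing and fixed settings cannot equalize detection when the vessels themselves carry different markers. In normal lobules, the majority of capillaries may show CD36 but neither CD31 nor von Willebrand factor. Tumor vessels generally show CD31 and little CD36. Your design could thus exaggerate the fold difference in every patient.

Start with a pilot. Co-stain both tissues for CD36 and CD31, adding vimentin to help reject CD31-positive plasma cells and laminin to reveal vessel sheaths. Establish cutoffs from slices with the primary antibodies omitted. Optimize CD31 on the lobular capillaries themselves, since larger vessels can shine while these stay invisible.

Next, follow CD36-only tubes through the stacks. Confirm that they have laminin sheaths, join CD31-positive vessels, and contain single-file red cells where blood remains. VE-cadherin on a spare slice offers further support, as it labels both vessel types in confocal imaging.

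For the main series, position stacks by anatomy, without looking for bright CD31. Measure intralobular, interlobular, and tumor stroma separately, because the CD36-rich bed is concentrated within lobules. Discard adipocytes by morphology, and treat CD36-positive pericytes as part of the vessel they wrap.

In each sampled plane, score a vessel once if it has either label. Density is (CD36-only + CD31-only + double-positive profiles) / area. Give the three proportions as well, so readers can distinguish altered phenotype from altered abundance.

Finally, find the missed fraction, m = CD36-only profiles / all profiles, for each tissue. Your original plan would have multiplied the fold difference by (1 − tumor m) / (1 − normal m). Recalculate at several reasonable cutoffs, since faint CD31 makes this depend on sensitivity.

Laboratories have not all seen this pattern, so let your pilot establish how strongly it applies to your slices.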